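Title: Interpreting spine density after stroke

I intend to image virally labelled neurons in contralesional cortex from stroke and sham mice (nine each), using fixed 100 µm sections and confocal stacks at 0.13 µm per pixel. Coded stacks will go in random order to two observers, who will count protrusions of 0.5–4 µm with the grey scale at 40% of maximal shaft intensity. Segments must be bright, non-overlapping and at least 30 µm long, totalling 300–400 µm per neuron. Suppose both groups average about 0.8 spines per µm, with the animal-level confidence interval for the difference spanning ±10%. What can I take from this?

The readout responds to fluorescent protrusions that are bright enough, and far enough from the shaft, to be resolved. It measures their standing number per length of dendrite at fixation. If stroke had no effect on that number, both groups would give the same density, as supposed here. The question is whether a real difference could plausibly give that result too.

One possibility is that faint spines, or those projecting above and below the shaft, go uncounted. Sampling at 0.13 µm per pixel is adequate for ordinary counting, but axial blur and the display setting will lose some. Scaling to shaft intensity limits the effect of variable viral expression, and losses shared by both groups largely cancel in a proportional comparison. To conceal a 20% gain, at least half of the added spines would have to escape detection. That would need a change concentrated in the faintest protrusions, which nothing here suggests.

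Selecting bright segments could also exclude damaged dendrites. This would matter beside an infarct, where beading and cell loss are common, but contralesional cortex is generally structurally preserved. Brightness there should mainly reflect expression and imaging depth, so a bias large enough to cancel a real effect is unlikely.

Finally, formation and elimination could both rise while density stayed constant. This is biologically plausible, but it limits claims about remodelling without making the density estimate wrong.

The result is therefore an informative negative. In the labelled contralesional neurons, at the dendritic locations and time sampled, stroke produced no detectable net change in resolvable spine density. The interval argues against differences larger than about 10%, or 0.08 spines per µm. Smaller changes, altered turnover and changes in synaptic strength remain open, so the finding should be reported as similar spine density, without claiming an absence of plasticity.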